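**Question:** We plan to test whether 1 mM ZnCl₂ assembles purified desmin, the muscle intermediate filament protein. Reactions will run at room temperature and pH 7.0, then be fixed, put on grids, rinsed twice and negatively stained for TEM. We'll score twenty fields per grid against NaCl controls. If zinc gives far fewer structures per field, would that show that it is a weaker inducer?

**Best answer:** Your score counts objects that have passed a selection, and your treatments may make objects that pass it at different rates. Any class that is preferentially rejected will look rare. Sequencing has a version of this: when food bacteria are counted by the gene gyrB, deleting reads from its relative parE undercounts the species that yield mostly parE.

Your selection is the ability to cling to a grid through rinsing. If zinc products cling badly, you would call a good inducer weak.

With desmin's relative vimentin, zinc produces bundles visible by light microscopy, yet fixed, negatively stained grids show only scant, uneven material. The bundles are probably lost during grid preparation. For desmin this is only a suspicion, but it prevents your conclusion until checked.

Mix 5 µL of desmin with 5 µL of 2 mM ZnCl₂ on a slide, add a coverslip, and start with a 15-minute incubation without drying. Examine it unwashed by differential interference contrast, with a zinc-only control, then by fluorescence with a fifth of the protein labelled. Also spin a parallel reaction at 100,000 × g for 30 minutes. Fibres on glass and protein in the pellet would indicate that the grids miss the product. Continue using TEM for the NaCl filaments.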